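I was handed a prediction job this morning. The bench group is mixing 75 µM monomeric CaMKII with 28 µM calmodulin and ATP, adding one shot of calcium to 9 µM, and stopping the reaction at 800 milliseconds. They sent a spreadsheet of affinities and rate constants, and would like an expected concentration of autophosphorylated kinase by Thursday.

Most people would put 9 µM into the Adair-Klotz equation, get the equilibrium amount of fully loaded calmodulin, and let that bind kinase. I could land a hundredfold high that way. There are 112 µM of sites competing for those ions, and the fast N-lobe will seldom be full alongside the slow C-lobe. Could leaving out partly loaded binders cancel the excess? No, that only costs a factor of three or four.

So I need the loading kinetics. I'll give each lobe zero, one or two ions, write mass-action equations for all nine combinations with and without kinase, and make every binding event draw down free calcium. The affinities must balance around each cycle. Occupied subunits will pair, then phosphorylate at roughly 1 per second with four ions and 10 to 20 times slower with one lobe filled. I'll integrate to 0.8 seconds and plot everything. More than 2.25 µM of four-ion species means I have a bug.

My hundredfold figure has no experimental confirmation, so I'll ask for a short time course to test the prediction.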